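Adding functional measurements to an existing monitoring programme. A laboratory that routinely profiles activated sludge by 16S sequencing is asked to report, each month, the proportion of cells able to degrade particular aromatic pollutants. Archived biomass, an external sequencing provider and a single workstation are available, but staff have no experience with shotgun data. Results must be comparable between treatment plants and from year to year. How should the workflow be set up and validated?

Use outsourced shotgun sequencing, and estimate the proportion from degradation genes per genome equivalent. Read-based analysis runs comfortably on one workstation.

- Standardise sampling and bead-beating extraction, and pilot twelve archived samples at 20 million 150-base read pairs each.
- Choose experimentally characterised markers for each pollutant, ideally three required, pathway-specific genes that occur together. Search each with DIAMOND, including related enzymes as decoys.
- Divide marker coverage by MicrobeCensus genome equivalents. Report this as approximate genetic potential, since multiple copies and plasmids inflate it.
- Check that partner genes agree in abundance, taxonomy and trend, since false matches can inflate one despite curated references. If stricter cutoffs don't reconcile them, report each, provisionally favouring the lower, taxonomically plausible estimates.
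- Validate with simulated reads, blanks, replicate extractions and sludge spiked with a known degrader, then compare with batch degradation rates.
- Fix software and database versions, include a frozen reference sludge in every batch, and reprocess all data after updates.

Where markers yield fewer than about 20 reads, digital PCR is better for monthly reporting, although it covers fewer variants.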